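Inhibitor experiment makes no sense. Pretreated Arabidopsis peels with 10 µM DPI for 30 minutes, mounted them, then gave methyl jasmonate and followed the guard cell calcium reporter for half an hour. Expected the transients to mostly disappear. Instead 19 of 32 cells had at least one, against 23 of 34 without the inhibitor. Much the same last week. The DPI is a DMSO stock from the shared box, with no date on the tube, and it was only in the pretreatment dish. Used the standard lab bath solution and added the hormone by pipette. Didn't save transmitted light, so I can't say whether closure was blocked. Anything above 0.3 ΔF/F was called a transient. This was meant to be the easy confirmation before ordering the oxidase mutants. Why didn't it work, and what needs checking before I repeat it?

My best bet is that many of these transients aren't hormone responses. Without a mock, 59% versus 68% could just be spontaneous or pipetting-induced activity.

- I'll first compare untreated, solvent-pipetted and hormone-treated peels. If they match, I'll try longer settling and gentle perfusion. If the reporter is nuclear, I'll also try a short baseline without added CaCl₂, since even 20 µM can drive nuclear fluctuations. Any calcium restored with the hormone then needs a calcium-only control.
- One crossing of 0.3 in half an hour could hide partial inhibition, so I'll rescore existing traces for frequency and area against baseline.
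- The DPI may be bad. I'll make fresh stock and check that it blocks a flg22 luminol burst. Washout is less likely because inhibition is largely irreversible, but I'll keep 10 µM throughout, with matched DMSO.

Next time I'll save transmitted light to score closure. I'll order rbohD, rbohF and the double now anyway, since DPI is too nonspecific to settle this.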